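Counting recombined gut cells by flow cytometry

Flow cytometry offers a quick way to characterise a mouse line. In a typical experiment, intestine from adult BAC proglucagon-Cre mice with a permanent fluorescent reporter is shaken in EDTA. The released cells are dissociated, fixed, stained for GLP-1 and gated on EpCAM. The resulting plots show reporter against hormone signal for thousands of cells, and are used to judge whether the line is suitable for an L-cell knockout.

The decisive material is the tissue left after shaking. EDTA releases mainly epithelium, whereas this driver also recombines in hormone-negative mesenchymal cells that appear in villus cores after birth. Discarding the remnant and gating on EpCAM removes them twice over.

Digest the remnant and analyse it as an equally important sample, retaining EpCAM-negative events. Stain both fractions for GLP-1, vimentin and α-smooth muscle actin, since the labelled stroma varies in marker expression. A CD45 stain would not identify it.

Cytometry loses position, some L cells express vimentin, and the fractions are recovered unequally. Therefore apply the same panel to sections, including proximal duodenum, and score epithelium and lamina propria across many villi. From these counts, coverage is labelled GLP-1 cells over all GLP-1 cells, and specificity is labelled GLP-1 cells over all labelled cells in both compartments.

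Test each fraction for target expression and recombination. If both express the gene, verify phenotypes with an epithelium-restricted driver. Stromal deletion can apparently cause disease, although this is supported only for a tumour suppressor.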